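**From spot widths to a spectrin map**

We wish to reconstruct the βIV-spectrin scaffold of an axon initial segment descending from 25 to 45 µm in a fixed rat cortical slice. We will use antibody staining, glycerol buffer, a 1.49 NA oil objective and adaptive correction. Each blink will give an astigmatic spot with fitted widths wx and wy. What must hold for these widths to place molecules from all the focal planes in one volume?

Let D = wx − wy. Near focus, D ≈ D₀ + sz, so axial error is roughly σ/|s|, where σ is the uncertainty in D.

With fixed astigmatism, |s| shrinks deep in these slices despite correction. Error therefore grows, and planes cannot be stitched. Recalibration only measures the smaller slope.

Restoring the slope requires changing the amplitude A. Simulate the point spread function at each depth d, and choose A(d) so that the curve D(z) stays constant. A(d) rises with depth. Record every spectrin plane with adaptive correction plus its A(d).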